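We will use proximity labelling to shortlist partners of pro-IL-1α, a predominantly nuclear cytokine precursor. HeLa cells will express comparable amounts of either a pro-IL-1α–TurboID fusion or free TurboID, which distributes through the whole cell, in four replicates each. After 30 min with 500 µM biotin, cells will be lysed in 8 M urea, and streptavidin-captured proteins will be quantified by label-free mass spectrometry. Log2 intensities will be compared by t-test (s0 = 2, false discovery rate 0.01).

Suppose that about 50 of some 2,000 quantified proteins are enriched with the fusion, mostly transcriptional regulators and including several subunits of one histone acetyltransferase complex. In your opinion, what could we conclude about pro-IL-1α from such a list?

Consider what the fusion experiences. It is made in the cytoplasm, imported, and spends most of its time in the nucleus. When biotin arrives, it tags lysines within roughly 10 nm for half an hour, which is unlikely to disturb the cell enough to relocate it. Urea then stops the enzyme and dissolves complexes, so the covalent tags record encounters in living cells, with little chance for new ones in the lysate.

The main worry is that it tags nuclear proteins more heavily simply because it lives among them. However, free TurboID also enters the nucleus and labels those same bystanders. If roughly a quarter to a third of the control enzyme is nuclear, concentrating an equal amount there gives at most about a three- to fourfold advantage, and less if nuclear localisation is incomplete. That could help some borderline proteins across the line, but s0 = 2 at this false discovery rate strongly favours large differences. It would also lift nuclear proteins broadly, including splicing factors, hnRNPs and replication proteins. Your 2,000 proteins probably include many hundreds of nuclear residents, so just 50 hits, with several from one complex, fit poorly with location as the main explanation. You can confirm in the same data that the hits stand clear of the other nuclear proteins.

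During those 30 minutes, a fusion docked on one subunit would also tag adjacent subunits. Their joint appearance therefore supports proximity to the complex without identifying which member, if any, it touches.

I would conclude that tagged pro-IL-1α in HeLa cells preferentially comes close to a restricted set of transcriptional regulators, with the acetyltransferase complex as the leading candidate partner. That is a sound shortlist and suggests a role in chromatin or transcriptional regulation. Direct binding and any effect on acetylation or gene expression remain questions for follow-up.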